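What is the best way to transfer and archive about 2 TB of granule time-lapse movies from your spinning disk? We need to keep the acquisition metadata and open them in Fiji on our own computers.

I'd copy the original files, in their native format, to your institution's backed-up storage, then open them in Fiji through Bio-Formats. This preserves the acquisition metadata, much of which is lost in ordinary TIFF or movie exports.

1. Test one representative movie first. In Fiji, choose Plugins, Bio-Formats, Bio-Formats Importer, and tick "Display OME-XML metadata". Check the pixel size, z-step, channels and timestamps against the acquisition software.

2. Keep whole experiment folders together, without renaming anything. Some formats store metadata in companion files that refer to the images by name.

3. Transfer over a wired connection outside imaging sessions, using Globus if available, or robocopy or rsync, which can restart interrupted jobs. Allow roughly 5 to 8 hours for 2 TB over gigabit Ethernet, and longer for many small files.

4. If the network is slow, use a 4 TB external SSD, which typically takes one to two hours. Check the facility's USB policy first. exFAT works on both Windows and Mac, whereas FAT32 cannot hold files over 4 GB.

5. Generate SHA-256 checksums at the source and verify them at the destination before anything is deleted. Store the checksum list with the data.

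6. Keep a read-only master, a second copy at another location, such as institutional tape or cloud storage, and a separate working copy. An unplugged SSD shouldn't be your only archive.

7. Add a README giving the cell line, labels, treatments and when each drug was added, since the microscope won't have recorded those.

If Bio-Formats misreads your files, update it first, then try exporting OME-TIFF from the acquisition software while you still have access, keeping the originals too. OMERO is worthwhile if your institution runs it and several people need to browse the data.

For movies larger than your RAM, tick "Use virtual stack" on import. For granule kinetics, use the recorded frame timestamps, because actual intervals can be longer than those requested.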